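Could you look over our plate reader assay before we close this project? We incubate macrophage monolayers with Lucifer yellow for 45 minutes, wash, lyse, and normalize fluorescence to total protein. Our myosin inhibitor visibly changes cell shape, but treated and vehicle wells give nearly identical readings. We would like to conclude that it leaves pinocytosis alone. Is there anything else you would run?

Run a pulse of about one minute, and measure dye release separately. Lysates contain only retained dye, and cells can expel fluid within minutes, so a compound that slows both entry and exit may look inactive at 45 minutes.

Time wells individually, match total inhibitor exposure, and raise the dye concentration if readings are faint. For release, load untreated cells for two hours, wash, add inhibitor or vehicle, and lyse wells at closely spaced times over five minutes. This timing comes from fly cells, so confirm that your macrophages' uptake is linear around one minute.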